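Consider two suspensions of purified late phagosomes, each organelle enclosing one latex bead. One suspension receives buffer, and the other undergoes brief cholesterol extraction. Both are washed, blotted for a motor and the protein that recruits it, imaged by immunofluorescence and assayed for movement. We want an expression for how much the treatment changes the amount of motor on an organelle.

A band in the linear range arises as S = kNa, where k is detection efficiency, N is organelles loaded and a is protein per organelle. Let treatment leave fractions m of motor and r of recruiter. Dividing motor by recruiter cancels N, and dividing by the control ratio cancels the efficiencies:

Normalized signal = m/r.

This equals m only when r = 1. For Rab7, as for flotillin, expect r near 0.5, while dynein's m stays near 1. The quotient is a spurious 2.

We must therefore fix N independently, by matching optical density at 600 nm on a bead calibration curve. Then:

m = S(treated)/S(control).

This total contains no information about position. For that, trace motor staining around the circumference. Spreading clustered dynein conserves the trace's mean but lowers its standard deviation, the pattern expected after extraction. Since movement also depends on arrangement and regulators, it can collapse at m = 1.

These values are not consistent across laboratories, so determine m and r for your own system.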